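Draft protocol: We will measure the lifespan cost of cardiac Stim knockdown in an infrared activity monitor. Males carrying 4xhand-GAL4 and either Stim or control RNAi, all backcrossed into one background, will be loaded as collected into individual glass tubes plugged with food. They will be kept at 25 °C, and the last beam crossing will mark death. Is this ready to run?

Comments: Genetic background is the usual objection to a lifespan comparison, but your backcrossing addresses it.

I am more concerned that the word "cardiac" rests entirely on one gene's expression. Genes used to identify a tissue are often active elsewhere, and effects arising there get attributed to the intended site. In the mouse abdominal cavity, for example, the macrophage marker CD115 also appears on apparent dendritic cells, which swell the macrophage count until a second stain separates them.

Your driver derives from hand, which is also expressed in the small pumps serving the wings. Flies with damaged wings may stick to food or glass, and the monitor would record their stillness as death. Control RNAi flies have normal wings and cannot correct for this.

In vials, this knockdown damages wings, probably through those pumps, and overstates the cardiac lifespan deficit about 2.5-fold. Tubes may behave differently, so test them as follows.

1. Record wing damage on the day of eclosion, without discarding affected flies.
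2. That day, cut both wings near the hinge in knockdown and control groups, matching CO₂ exposure, and allow recovery before loading.
3. Load winged groups too, note stuck flies, and subtract the wingless deficit from the winged one to estimate the wing contribution.
4. Repeat with tinC-GAL4, which spares the wings and should give a deficit near the wingless value.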